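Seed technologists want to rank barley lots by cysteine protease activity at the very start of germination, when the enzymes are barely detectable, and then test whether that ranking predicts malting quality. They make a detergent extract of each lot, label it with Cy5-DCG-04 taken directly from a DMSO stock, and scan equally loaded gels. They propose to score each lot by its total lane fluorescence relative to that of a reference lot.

Write each lane as S + B, protease signal plus background. The score is (S₁ + B₁)/(S₀ + B₀), which approaches B₁/B₀ when proteases are scarce. The ranking could therefore reflect unrelated proteins.

The standard probe's ethyl ester can make B large, and subtracting an inhibitor lane leaves a small, noisy difference. Reduce B first by hydrolysing the probe to its acid (10 mM NaOH, 10% DMSO, one hour), then score only E-64-competed bands. As the gain is unmeasured in barley, compare acid and ester, each with and without E-64, before ranking lots.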